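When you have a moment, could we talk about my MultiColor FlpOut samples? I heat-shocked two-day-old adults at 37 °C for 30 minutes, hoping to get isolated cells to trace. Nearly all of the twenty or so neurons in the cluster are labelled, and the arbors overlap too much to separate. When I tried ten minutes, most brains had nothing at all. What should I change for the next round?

Try 15 minutes at 37 °C, with 12 and 18 minute batches alongside, since labelling rises steeply with shock duration.

Use empty, prewarmed vials in a water bath, submerged to above the bottom of the plug. Food vials and air incubators warm slowly, which may have swallowed most of your ten minutes. Keep fly age constant, return them to food promptly, and dissect about ten brains per condition three days later. Scale up whichever gives one to three cells per cluster, accepting some blanks, and stain all three tags to separate neighbours by colour.

If it stays all or nothing, switch to an MCFO stock with weak R57C10-driven Flp, where you tune density by age at dissection.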